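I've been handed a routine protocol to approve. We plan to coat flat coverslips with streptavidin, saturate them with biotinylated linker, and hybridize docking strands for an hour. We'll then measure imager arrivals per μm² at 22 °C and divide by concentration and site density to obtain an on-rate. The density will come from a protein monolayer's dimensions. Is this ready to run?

The denominator is a packing limit that nobody will observe. If only some positions become usable, perhaps because neighbours get in the way, anything calculated per position comes out low. Here I could mistake a scarcity of docking sites for slow hybridization.

On 1 μm beads, this layering can leave hundreds of accessible sites, a thousandfold below nominal. For flat glass that's only a suspicion, but I won't approve yet. I'll count individual events over a defined area, starting at 500 pM for 30 minutes and diluting if spots overlap, then invert a kinetic simulation. That count assumes the origami on-rate, so it can't also measure one. I'll change our stated output to origami-equivalent accessible sites per μm², and compare that with the monolayer figure.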